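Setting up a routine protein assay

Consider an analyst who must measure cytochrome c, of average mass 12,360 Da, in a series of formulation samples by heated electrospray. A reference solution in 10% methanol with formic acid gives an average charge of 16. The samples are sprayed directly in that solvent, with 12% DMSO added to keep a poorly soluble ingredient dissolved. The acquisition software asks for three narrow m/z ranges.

The samples contain DMSO, but the reference does not. One might expect this slowly evaporating solvent to raise charge, yet 5–15% can lower it despite acid unfolding, with two or three charges lost near 15%. For 12%, multiply the reference average by 0.85–0.9, giving about 14+, at m/z = 12,360/14 + 1.007 = 883.9.

Published findings vary, so this estimate needs confirming. Acquire a full spectrum in the actual sample solvent under the assay's source conditions, and assign the ranges to the three neighbouring charges giving the most signal together.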